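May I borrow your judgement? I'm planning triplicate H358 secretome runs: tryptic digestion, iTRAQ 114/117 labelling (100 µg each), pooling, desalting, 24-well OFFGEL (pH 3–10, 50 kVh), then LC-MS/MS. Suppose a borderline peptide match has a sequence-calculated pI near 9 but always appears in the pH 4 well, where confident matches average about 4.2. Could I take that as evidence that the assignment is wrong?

On its face, that is a wrong assignment. The peptide sits nearly five pH units from its predicted position, while the confident matches show that the well focused properly.

What might rescue it is that the calculated pI ignores iTRAQ, which modifies the N-terminus and lysines. If the tags abolished those positive charges, a basic peptide could indeed turn acidic. But each tag carries a basic methylpiperazine group, which is protonated at pH 4, so the charge there is largely preserved. Labelling can shift a basic peptide's pI somewhat, yet yours would still be positive in that well and would migrate towards the cathode. Your confident matches carry the same tags and land where expected, too. Turning up there in all three runs also argues against stray carryover.

So yes, the mismatch is good evidence against the assignment. The spectrum most likely belongs to a different, acidic peptide, and with an already borderline score I would reject the match and leave it out of the protein's 114/117 ratio.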